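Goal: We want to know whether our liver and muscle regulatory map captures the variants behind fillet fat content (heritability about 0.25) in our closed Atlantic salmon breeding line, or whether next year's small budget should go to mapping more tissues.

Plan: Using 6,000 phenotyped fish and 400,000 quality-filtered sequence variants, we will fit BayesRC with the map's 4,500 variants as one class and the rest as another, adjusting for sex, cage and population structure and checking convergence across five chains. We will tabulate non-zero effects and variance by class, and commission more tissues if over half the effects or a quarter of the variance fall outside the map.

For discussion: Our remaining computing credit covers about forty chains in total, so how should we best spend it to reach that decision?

Our map holds only about one percent of the variants, so the outside class can collect a large total from very little evidence per variant. BayesRC divides each class among zero, tiny and larger effects, and 6,000 fish at this heritability will barely distinguish tiny from zero. If just half a percent of outside variants are given an effect in an iteration, that is nearly 2,000, and we would need over forty percent of the map to be active to match it. The count could therefore tell us to buy more tissues even if the map were complete.

Variance is better informed, but its location is uncertain. Our closed line should carry long shared haplotypes, so a causal variant in the map may have many outside neighbors that fit equally well. A quarter of the variance could plausibly leak to them. Filtering adds to this, because our 400,000 variants are only part of what segregates, and those in salmon's duplicated regions are especially liable to be dropped. A causal variant inside a mapped element that failed the filters would probably have its effect credited to an outside neighbor.

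Sex, cage and broad structure are already covered, and five chains should expose serious convergence trouble. Further chains on the real phenotypes would mostly sharpen the same possibly misleading answer. We are fairly sure the rule leans toward more mapping, but we don't know by how much, and our own genotypes can tell us.

We should keep five chains for the real analysis and first spend about thirty on simulated phenotypes with heritability 0.25, leaving five for reruns. In fifteen simulations all causal variants would lie inside the map, and in fifteen about half the genetic variance would lie outside. Each set should range from a few dozen causes to many small ones, with some causal variants withheld from the fit to mimic filtering. We then apply our exact model and rule. If the two sets separate, we use the variance cutoff that separates them for the real fish. If they overlap widely, this analysis cannot justify commissioning more tissues.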